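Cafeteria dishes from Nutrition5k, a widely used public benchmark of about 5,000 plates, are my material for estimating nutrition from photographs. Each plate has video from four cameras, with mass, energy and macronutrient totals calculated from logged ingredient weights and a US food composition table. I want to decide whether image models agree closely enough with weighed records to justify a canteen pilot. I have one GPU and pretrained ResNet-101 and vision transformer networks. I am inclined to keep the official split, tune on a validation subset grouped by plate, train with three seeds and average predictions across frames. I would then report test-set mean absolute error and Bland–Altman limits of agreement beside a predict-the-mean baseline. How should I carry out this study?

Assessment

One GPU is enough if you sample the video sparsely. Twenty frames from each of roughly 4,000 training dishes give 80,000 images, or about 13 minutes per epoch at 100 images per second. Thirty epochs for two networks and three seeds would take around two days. The reference values need more thought. A scale is accurate to a gram or two, but your totals come from logged weights, so what would one badly logged entry do? Suppose there are 700 test plates with an error standard deviation of 50 grams, and one label is 8 kilograms too high. Mean absolute error rises by about 11 grams, while the standard deviation becomes roughly 300. That single record widens your limits sixfold and corrupts every nutrient the ingredient supplies. I cannot tell from your description whether such entries exist, but thousands of plates give ample opportunity, and looking is cheap.

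Keep your design, but first screen every split for implausible ingredient weights and totals that do not add up. Compare flagged plates with their photographs, correcting only demonstrable mistakes and excluding irreparable records, without consulting predictions. Then score the same predictions against both original and corrected labels, and base the pilot decision on the corrected limits. I am confident this is worthwhile, even though a clean audit would leave your analysis unchanged.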